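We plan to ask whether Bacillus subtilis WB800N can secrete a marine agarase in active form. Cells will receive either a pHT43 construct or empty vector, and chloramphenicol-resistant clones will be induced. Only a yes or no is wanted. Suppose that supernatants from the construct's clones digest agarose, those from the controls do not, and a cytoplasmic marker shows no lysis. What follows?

An extensively modified host calls for thought, because leftovers from its construction can imitate success. WB800N does contain an integrated pBR322 derivative, sharing bla, the ColE1 origin and cat sequence with this vector. Recombination can yield resistant clones without free plasmid, and backbone PCR would not expose them. Some of these clones could be of that kind.

For this to mislead, however, the conclusion must depend on where the gene resides or how many copies there are. Ours depends on neither. An integrated cassette that yields active, secreted enzyme answers the question just as well, and the controls exclude activity from the host. Conclude that WB800N can secrete the active agarase, with no further plasmid checks.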